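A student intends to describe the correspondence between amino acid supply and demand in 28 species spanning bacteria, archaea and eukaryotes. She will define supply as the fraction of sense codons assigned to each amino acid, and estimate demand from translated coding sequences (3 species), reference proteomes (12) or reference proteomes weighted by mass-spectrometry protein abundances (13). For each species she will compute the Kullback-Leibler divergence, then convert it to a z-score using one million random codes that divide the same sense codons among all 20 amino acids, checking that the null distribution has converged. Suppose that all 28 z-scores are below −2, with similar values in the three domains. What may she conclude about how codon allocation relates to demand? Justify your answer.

I would first check whether her inputs could manufacture the match. Translating coding sequences counts rare and abundant proteins equally, and the resulting frequencies reflect nucleotide composition. However, her supply measure comes from the code table, not genomic codon usage, so she is not counting the same thing twice. Six leucine codons do not force a gene to use leucine often. Unweighted reference proteomes share the abundance limitation, while extraction, digestion and ionisation bias mass spectrometry in other ways, such as under-representing membrane proteins. For missing abundance information to explain the result, the match would have to disappear upon weighting. Yet all 13 weighted species also fall below −2.

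The randomisation deserves a look too, because it scrambles codon neighbourhoods as well as changing allocations. That is harmless here, since her divergence depends only on how many codons each amino acid receives. Requiring all 20 amino acids also prevents zero supply and infinite divergences. The z-scores do depend on how partitions are sampled, and the null may be skewed, so she should state the sampling rule and take tail probabilities directly from her million codes.

The remaining risk is reading a cause into the correspondence. Mutation tends to make amino acids with more codons commoner, so proteomes could have adjusted to the code as well as the reverse. These species also inherited nearly the same code and broadly similar protein compositions. Neither point undermines her descriptive aim, but they are not 28 independent cases of optimisation.

She may conclude that, in every species sampled, codon allocation matches amino acid demand more closely than her random codes typically do, with divergence more than two standard deviations below the null mean. The correspondence is similar across the three domains and appears with all three data sources. It does not establish that the code is optimal or was selected to meet demand.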